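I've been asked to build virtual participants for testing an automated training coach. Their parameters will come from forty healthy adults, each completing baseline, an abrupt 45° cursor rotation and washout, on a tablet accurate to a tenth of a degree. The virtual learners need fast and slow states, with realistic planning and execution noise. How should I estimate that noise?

Most people would worry about tablet jitter, but a tenth of a degree is negligible beside ordinary reach scatter.

What bothers me is needing to describe noise across very different stages of behaviour. Sharing one value across conditions is convenient, but if it doesn't hold, the discrepancy moves into other estimates. Microscopists meet this when they infer protein association from a tag's shortened fluorescence lifetime. A mutation can shift the starting lifetime, for unknown reasons, and a shared reference turns that shift into apparently altered association.

My shared reference would be one planning variance for the whole session. The extra scatter of early learning would then leak into execution noise. My virtual people would have overly shaky hands and overly stable plans, although their average learning would look right.

Planning noise appears to increase with the size of the fast state, x_f, so I shouldn't assume it constant. I'll give the slow state variance s² and the fast state s² + κ²x_f², fitting each person with a Kalman filter. The rivals will be constant noise and execution noise scaled by the previous error.

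AIC margins will probably be small. For a clearer test I'll subtract each noise-free trajectory, compute lag-one autocovariance in 21-trial windows, and average across people. An early rise favours planning noise, and a dip favours execution noise. I'll build the virtual learners from whichever model reproduces that curve under identical processing.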